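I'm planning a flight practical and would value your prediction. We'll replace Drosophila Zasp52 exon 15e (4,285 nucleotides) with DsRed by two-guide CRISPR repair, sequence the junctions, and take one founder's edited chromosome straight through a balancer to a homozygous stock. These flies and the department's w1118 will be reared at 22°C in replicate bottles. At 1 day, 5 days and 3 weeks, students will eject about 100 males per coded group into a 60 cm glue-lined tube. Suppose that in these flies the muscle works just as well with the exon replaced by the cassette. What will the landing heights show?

Landing height reflects how quickly a falling fly starts flying and reaches the wall. Capable fliers stick near the top, while weak ones land low or fall through. With muscle function unchanged, a large difference would need another cause.

The main candidate is the founder's chromosome. Passing it through a balancer makes any linked off-target or pre-existing recessive mutation homozygous, and junction sequencing would not reveal this. However, the mutation would have to impair flight substantially while leaving a viable, fertile stock. Well-chosen guides seldom cut elsewhere, and few incidental variants have that effect, so this is an unlikely outcome. Ordinary background differences from the department's w1118 are more probable, but would usually shift the mean by only a few centimetres, as a rough estimate, against tens of centimetres for a serious flight defect.

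The edited and control flies should therefore give broadly overlapping distributions, mostly in the upper part of the tube, at all three ages. Both may land somewhat lower and more variably at 3 weeks. A small offset should not be attributed to the exon, and an unexpectedly large one would call for testing the allele over a Zasp52 deficiency.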